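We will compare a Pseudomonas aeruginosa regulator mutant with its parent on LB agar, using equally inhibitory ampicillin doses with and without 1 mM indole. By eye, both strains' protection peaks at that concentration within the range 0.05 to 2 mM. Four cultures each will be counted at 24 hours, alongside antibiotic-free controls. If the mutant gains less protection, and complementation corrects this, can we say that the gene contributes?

One setting for two candidates can decide a contest, as when selecting only high-activity moments flatters neural recordings over some simulations. With indole, a mutation can move the optimum, so that the parent's dose exaggerates the mutant's defect. But this needs the optima to differ, and yours coincide. You are comparing peak with peak, so a smaller gain would support a contribution. Proceed at the single dose.

1. Spot serial dilutions, keeping indole plates enclosed apart from the others as usual.
2. Calculate protection as the log10 surviving fraction with indole minus that without it.
3. If the mutant's value is reproducibly lower but positive, report that the gene contributes without being strictly required.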